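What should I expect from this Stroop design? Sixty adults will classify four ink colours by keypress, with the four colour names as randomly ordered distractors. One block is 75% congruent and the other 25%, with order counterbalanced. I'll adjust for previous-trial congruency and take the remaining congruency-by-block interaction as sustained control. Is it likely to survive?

**Best answer:** Most people would worry about practice, but counterbalancing spreads that over both block types.

I'd ask what else changes with your proportions. When a measurement sums two contributions, conditions that differ in the unwanted one seem to differ in the wanted one. In ion-conductance microscopy, the probe's hovering gap depends on surface charge, so a charge difference reads as extra thickness.

Your hidden contribution is how often a word requires the same key as last time. In the 75% block, that happens on three quarters of congruent trials but one twelfth of incongruent trials. In the other block, both rates are a quarter. If matching saves 30 ms, you get a 20 ms interaction without any control.

So it may well survive, because words retrieve their latest response even from several trials back, beyond your covariate's reach. Findings vary between labs, so test this yourself. Before excluding anything, locate each word's last appearance within participant and block, and code match as +0.5 and mismatch as −0.5. Refit the same trials with that predictor. The interaction should shrink by about two thirds of the matching benefit, and may disappear.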